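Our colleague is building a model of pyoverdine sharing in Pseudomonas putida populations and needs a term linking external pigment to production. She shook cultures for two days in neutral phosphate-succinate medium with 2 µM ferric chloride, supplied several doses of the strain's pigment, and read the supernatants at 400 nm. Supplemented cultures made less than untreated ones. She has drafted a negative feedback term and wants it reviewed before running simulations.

Most people would start by fitting a falling curve to these readings, but that could give the feedback the wrong sign. With ferric chloride, untreated cells are short of iron and already produce abundantly. Added pyoverdine relieves the shortage, which can hide any stimulation. Fresh ferrous sulfate at the same concentration can keep untreated cells repressed for two days in air, without a chelator. She needs that baseline before choosing a term.

1. Make iron-free, phosphate-buffered medium with 4 g/L succinic acid at pH 7, using acid-washed glassware.
2. Dose replicate flasks with 0, 1, 5 or 10 µM pyoverdine. It must go in first to bind iron before precipitation.
3. Dissolve 27.8 mg ferrous sulfate heptahydrate in 100 mL water, filter at 0.2 µm, and immediately add 2 mL per liter, giving 2 µM. Keep a parallel ferric chloride series.
4. Inoculate lightly and shake for two days at room temperature.
5. Calculate net synthesis in µM as supernatant A400/0.019 minus the dose, using a 1 cm path.
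6. Verify that the undosed ferrous cultures grew with hardly any pigment. Otherwise, titrate to the lowest iron level that represses them.
7. Check that 1 µM ferrous sulfate alone also represses. That much remains after 1 µM pyoverdine binds its share, so induction at this dose would argue against mere iron sequestration.
8. If possible, control for iron delivery with a foreign pyoverdine shown to feed a mutant lacking the strain's own pyoverdine receptor. An unusable one would induce through starvation.

If production rises against the ferrous control and falls against the ferric one, the model should represent stimulation and iron repression separately. Support for this behavior comes from one strain and medium, so her own controls must decide. Endpoints alone will neither supply response rates nor prove receptor-mediated feedback.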